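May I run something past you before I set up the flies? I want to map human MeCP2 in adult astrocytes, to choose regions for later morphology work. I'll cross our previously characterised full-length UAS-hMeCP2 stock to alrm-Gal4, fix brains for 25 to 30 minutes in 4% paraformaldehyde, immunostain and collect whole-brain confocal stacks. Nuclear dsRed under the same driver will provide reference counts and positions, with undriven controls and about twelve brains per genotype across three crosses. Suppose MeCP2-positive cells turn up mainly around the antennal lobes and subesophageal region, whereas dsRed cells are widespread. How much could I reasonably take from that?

Gal4 switches on each UAS transgene wherever the driver is active, so dsRed tells you which astrocytes are being driven, while the antibody tells you where MeCP2 actually accumulates. Those patterns can differ, since the two products have their own translation and turnover.

Could the construct simply be faulty? A truncation or damaged promoter would be present in every cell, and should give generally weak or absent staining. Your stock is already characterised and would be making detectable protein in the same regions across three crosses, so that seems a poor explanation. The insertion site might influence the pattern, but you'll be using this same line for morphology, so the map would still point you to the right cells.

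With clean undriven controls, then, I'd take it that detectable hMeCP2 accumulates in a regional subset of the driven astrocytes in this line. The map doesn't identify the mechanism, and your purpose doesn't require it to. I'd set up the crosses and, given that result, choose the antennal lobes and subesophageal region.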